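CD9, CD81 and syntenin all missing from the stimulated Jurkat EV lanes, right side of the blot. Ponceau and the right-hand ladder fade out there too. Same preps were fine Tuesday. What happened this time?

The transfer most likely failed on the right side, since a sample or antibody problem wouldn't fade the ladder. Uneven contact from tired sponges or trapped air is the likeliest cause, followed by low buffer or a partly dry membrane.

If you still have the gel, stain it with Coomassie. Protein left on the right confirms poor transfer. If the ladder was already faint there before transfer, suspect leaking wells and use a fresh gel.

Rerun the same preps with a fully wetted membrane (methanol first for PVDF), fresh pads, bubbles rolled out and enough buffer. Put the stimulated samples in the middle and check Ponceau before blocking. If that side fades again, swap the cassette or transfer unit.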